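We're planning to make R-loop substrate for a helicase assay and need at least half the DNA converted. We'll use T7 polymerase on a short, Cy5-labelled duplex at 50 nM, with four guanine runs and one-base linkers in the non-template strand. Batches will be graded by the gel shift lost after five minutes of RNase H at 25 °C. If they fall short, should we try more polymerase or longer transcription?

Consider what your grade measures: only the product that reacts with one reagent. When a product exists in several states, the less reactive ones look like failed synthesis. People blotting for oxidized PTEN protein face this when their antibody misses one oxidized state, probably through a masked binding site, and substantial oxidation appears slight.

Your displaced strand can fold into a G-quadruplex with very short loops. R-loops of that kind can remain partly intact after mild RNase H treatment, so you might throw away batches that already meet your target.

Before changing transcription, regrade from undigested material. Quench with about 10 mM EDTA and 0.08% SDS, without heating, and run a 10% native gel at 4 °C. Divide the two shifted bands together by total lane DNA. Neither should form with 1 mM ITP plus 4 mM GMP replacing GTP, only the faster should form with 7-deaza-GTP plus GMP, and both should lie well above a quadruplex-only marker. Experience differs from lab to lab, so also track how quickly your enzyme clears the faster band at 25 and 37 °C.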